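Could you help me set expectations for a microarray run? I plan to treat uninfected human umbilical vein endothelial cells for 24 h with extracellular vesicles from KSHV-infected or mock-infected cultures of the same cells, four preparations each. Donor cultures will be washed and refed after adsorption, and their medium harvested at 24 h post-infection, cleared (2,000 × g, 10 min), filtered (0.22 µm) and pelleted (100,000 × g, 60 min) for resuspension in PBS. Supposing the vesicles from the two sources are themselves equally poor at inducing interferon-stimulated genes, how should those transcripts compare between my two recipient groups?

Let's draw the two pellets side by side and ask what differs besides the vesicles. Serum particles, protein aggregates and handling effects appear on both sides, so they should cancel. Anything supplied only by the infection won't, and we have two candidates.

First we have virions. KSHV is roughly 150 to 200 nm across, so some would pass the filter and pellet at 100,000 × g. But where would they come from? KSHV mainly establishes latency in these cells, and the minority entering lytic replication generally need about two days or more to release appreciable progeny. At 24 h, we're mostly left with inoculum that survived the wash or later detached. To shift a whole-culture expression profile, that remnant would have to reach a meaningful fraction of recipients and provoke them, even though KSHV dampens interferon signalling. After adsorption, washing and filtration losses, that seems unlikely unless we use a very heavy inoculum and concentrate the harvest greatly.

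Next we have soluble interferon from the infected donors. It won't sediment in this spin, but we will carry some over in the liquid around the pellet. As a rough estimate, 20 µl left behind and diluted into 2 ml gives recipients 1% of the donor medium's concentration. We'd need something like hundreds of units per ml in that medium to get a clear response, which is more than I'd expect from this muted infection. Draining the tubes well shrinks the carryover further.

So, on your supposition, we should expect interferon-stimulated transcripts to be near baseline and similar in both groups, with fold changes around one and no coordinated rise in IFIT1, MX1, ISG15 or the OAS genes. If we did see such a rise, we could stain recipients for LANA and test a washed pellet, but we have little reason to predict one.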